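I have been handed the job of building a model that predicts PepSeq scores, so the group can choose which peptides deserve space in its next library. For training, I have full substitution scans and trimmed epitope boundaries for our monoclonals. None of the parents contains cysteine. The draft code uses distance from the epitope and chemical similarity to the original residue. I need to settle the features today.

The draft would treat a distant serine-to-cysteine change as harmless, since it is far away and chemically modest. I should expect it to lose signal. A lone cysteine tends to pull enrichment down regardless of position, so I need an explicit term for it that does not fade with distance. A bonus for dimer avidity would have the wrong sign.

For each parent, I will compute P = median(flanking cysteine Z / wild-type Z). My prediction for a flanking cysteine variant will then be P times wild-type Z.

For other flanking changes, I have no grounds for a directional term by amino acid. I will centre them on wild type but give them wide intervals, taken from their observed spread. Context can shift a score severalfold, so I should not drop a peptide over a small predicted difference.

Support for the cysteine rule is still slim, so I will check that P is below one for each antibody. I will also mark reducing conditions, cysteine-containing parents and other platforms as outside the model's scope.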